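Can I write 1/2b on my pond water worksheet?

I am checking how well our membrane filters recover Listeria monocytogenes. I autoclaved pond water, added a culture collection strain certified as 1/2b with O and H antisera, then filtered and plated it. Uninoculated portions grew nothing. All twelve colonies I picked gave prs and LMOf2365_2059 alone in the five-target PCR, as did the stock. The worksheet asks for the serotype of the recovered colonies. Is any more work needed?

You can write 1/2b. Those two bands need independent confirmation when an isolate's identity is unknown, because natural water can contain 4b ST782, which lacks LMOf2365_1900, or 1/2a strains that have lost lmo0737 and gained LMOf2365_2059. Either would look like 1/2b however often you ran the PCR. However, autoclaving killed the pond's own Listeria, and your blanks stayed sterile. Your colonies descend from the strain you added, whose antigens are already established. Record the matching profile, cite the certificate, and carry on with your recovery calculation without sequencing or further serology.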